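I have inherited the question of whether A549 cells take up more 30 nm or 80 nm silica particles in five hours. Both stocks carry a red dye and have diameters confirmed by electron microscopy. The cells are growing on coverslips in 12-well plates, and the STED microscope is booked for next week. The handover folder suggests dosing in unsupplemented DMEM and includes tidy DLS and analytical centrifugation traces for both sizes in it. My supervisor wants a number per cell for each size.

The medium has to change first. Those traces describe particles in suspension, but without serum, silica can still build micrometre-sized agglomerates on membranes and cling to the glass. Such masses would saturate the avalanche photodiodes and give the watershed no minima to follow. Turning down the excitation would erase single particles, so I could end up with no counts at all. I will dose in DMEM with 10% fetal bovine serum.

1. I will match particle numbers using N = C/(ρπd³/6), with C the mass concentration, d the electron microscopy diameter, and ρ about 1.8 g/cm³. For 9 × 10¹⁰ particles/mL, I need about 2.3 µg/mL at 30 nm and 43 µg/mL at 80 nm.
2. I will dilute the aqueous stocks freshly, replace each well's medium with 1 mL, and incubate for 5 hours at 37 °C under our usual CO₂. Two washes and fixation follow. Probably only about a quarter of the particles will reach the cells.
3. A pilot coverslip will decide whether I continue, especially as serum proteins can mask small particles in DLS. I want separate spots, perhaps a few hundred per cell. Clumps would mean trying a lower dose. I will also check membrane integrity by lactate dehydrogenase release.
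4. I will record whole cells with 30 nm pixels and 130 nm steps, deconvolve, threshold by Otsu's method, and split by watershed. Only objects wholly within the filled membrane outline will count.
5. I will list objects and estimated particles separately, since 75 nm resolution can merge several small particles. For a cluster of width w, the chain, sheet, and sphere estimates are w/d, 0.91(w/d)², and 0.74(w/d)³. Blur and bleaching make these rough.

Support for this recipe is narrow, so each of our stocks gets its own pilot. My answer will describe uptake with serum, and uptake without it may be higher.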